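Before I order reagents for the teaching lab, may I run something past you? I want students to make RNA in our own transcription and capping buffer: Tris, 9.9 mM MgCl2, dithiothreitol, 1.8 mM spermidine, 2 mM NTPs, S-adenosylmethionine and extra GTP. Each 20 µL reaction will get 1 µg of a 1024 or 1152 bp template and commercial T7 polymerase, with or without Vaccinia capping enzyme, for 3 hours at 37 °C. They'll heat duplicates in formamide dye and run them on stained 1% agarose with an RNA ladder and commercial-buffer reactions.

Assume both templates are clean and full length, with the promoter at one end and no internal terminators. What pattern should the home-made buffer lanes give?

Starting with the buffer, 9.9 mM magnesium slightly exceeds the total nucleotide, at 8 mM plus a little extra GTP, and the spermidine and DTT are conventional. T7 should work well. The nucleotides allow at most roughly 50 µg of RNA per reaction, so even a modest yield will be easy to see.

Could the enzymes make something unrelated to the template that students would mistake for product? T7 can generate odd RNAs without added DNA, but that is mainly a feature of long incubations with no promoter to occupy it. Here each tube has roughly 1.5 pmol of good template, so promoter-driven transcription will dominate. Such background also tends to be short or smeared, and it wouldn't track the lengths of your two templates. The capping enzyme only modifies existing RNA ends. I wouldn't change the plan for that.

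The cap adds a single nucleotide, which agarose cannot resolve. Any signal from the template DNA should be faint beside the RNA, and heating in formamide should keep the apparent sizes reasonably close to the ladder.

So expect one strong band per lane, at about 1.0 kb for the shorter template and about 1.1 to 1.15 kb for the longer, running slightly higher. Duplicates should match, and lanes with and without capping enzyme should look alike. The bands should line up with the commercial-buffer products, though they may be dimmer.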